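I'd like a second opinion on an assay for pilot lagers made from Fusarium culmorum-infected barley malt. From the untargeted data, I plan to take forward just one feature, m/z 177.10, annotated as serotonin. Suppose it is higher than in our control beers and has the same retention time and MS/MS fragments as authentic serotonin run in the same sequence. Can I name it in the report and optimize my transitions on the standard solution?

Yes, do both. Borrowing transitions goes wrong when the native peak only resembles the standard. That happens in this kind of beer with m/z 323.14, which has N-coumaroylserotonin's formula but elutes separately and gives 131.05 in place of 147.04.

Your peak agrees with authentic serotonin in both retention and fragments, so the standard represents what you want to measure. Infuse it, optimize 177.1 → 160.1 and a qualifier, and set the window around its retention time. Then calibrate as usual and report the compound as serotonin.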